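A marker earns its reputation among a limited set of cells, and may select strangers when used more widely. CD4, for example, separates helper T cells from B cells in mice. In rat spleen, most B cells of the marginal zone also display it, so counting every CD4-positive lymphocyte as a T cell merges two lineages.

**Practice problem**

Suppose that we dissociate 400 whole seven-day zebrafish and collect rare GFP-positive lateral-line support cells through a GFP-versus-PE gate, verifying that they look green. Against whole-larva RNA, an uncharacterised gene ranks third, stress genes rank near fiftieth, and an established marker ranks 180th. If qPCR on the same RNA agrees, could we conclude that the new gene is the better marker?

One property is defining a cell type among all the body's tissues, so anything sharing it will be profiled too.

| Rat spleen | Larval sort |
|---|---|
| CD4 staining | Green fluorescence |
| T cells | Support cells |
| Marginal zone B cells | Possibly digestive cells, autofluorescent or weakly expressing GFP |
| CD3 as independent evidence | Location in the intact animal |

The match is imperfect, because it takes many stray cells to distort a count badly, but few to distort a ranking. Cells supplying 5% of sorted RNA and 0.2% of reference RNA can give 25-fold enrichment. The new gene might therefore mark another organ.

Withhold the conclusion. Abundant, tissue-exclusive transcripts, notably pancreatic enzymes, can surpass stress genes and true markers despite gating and microscopy, and qPCR merely remeasures the mixture. See whether the gene tracks trypsin, elastase and chymotrypsinogen across replicates. Then test it by whole-mount in situ hybridization, together with candidates reaching down to the established marker.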